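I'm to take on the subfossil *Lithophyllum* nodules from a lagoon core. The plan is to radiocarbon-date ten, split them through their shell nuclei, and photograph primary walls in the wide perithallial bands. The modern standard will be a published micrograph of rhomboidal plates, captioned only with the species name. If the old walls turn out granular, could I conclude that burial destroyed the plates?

I would be comparing a known part of one specimen with an unknown part of another. Whenever form varies within an individual, such a mismatch can imitate the effect under study.

Even fresh *Lithophyllum* can look granular in the perithallus while having crisp rhomboids in the hypothallus, and the published picture may well show its author's best wall. I could blame burial for a texture that was there in life, and so overestimate alteration. Reports on modern material conflict, and I can only suspect that the pattern carries over to buried nodules.

So I'll check both tissues in fresh specimens first, then make the comparison between old and modern in the hypothallus. That means the cells against the shell, or secondary hypothallus covering an old conceptacle. I'll inspect several cells per nodule, at filament boundaries, for face-on plates about 0.3–0.4 µm across in the outermost wall. Finding them would show that plates survive. Grains there, against clear modern plates in the same tissue, would be consistent with alteration. Only the hypothallial scores will go into that argument.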